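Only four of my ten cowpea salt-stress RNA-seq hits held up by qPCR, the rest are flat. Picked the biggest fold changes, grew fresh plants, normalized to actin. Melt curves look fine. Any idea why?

My best bet is selection bias, because the biggest fold changes often come from low counts or one outlier and shrink on repetition. Check the six failures' counts in each replicate, then choose candidates by adjusted p-value, shrunken fold change and decent expression (a mean above roughly 100 counts).

The quickest test is qPCR on the original RNA. If the changes appear there, they didn't carry over to the new plants, so match tissue, age, salt dose, exposure and harvest time, and include a known salt-responsive control.

If they don't appear, suspect primers amplifying paralogs or different isoforms, which clean melt curves can't exclude, and redesign against unique regions. Actin can also shift under salt, although that would bias all ten equally, so add two references that are stable in your RNA-seq.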